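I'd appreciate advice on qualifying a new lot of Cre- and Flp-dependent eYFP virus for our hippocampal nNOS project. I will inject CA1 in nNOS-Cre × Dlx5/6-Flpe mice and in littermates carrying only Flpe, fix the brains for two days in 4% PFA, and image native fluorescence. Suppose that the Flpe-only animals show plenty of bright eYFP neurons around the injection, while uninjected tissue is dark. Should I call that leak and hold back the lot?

Yes. There is a circumstance in which apparent leak in these mice is misleading: long 4% fixation hides much of the nNOS immunostaining in long-range inhibitory neurons, so reporter and antibody overlap poorly. That calls for less than 24 hours in 1% PFA. Your evidence, though, would be the reporter itself in animals with no Cre. No nNOS antibody is involved, and fixation cannot make a neuron express eYFP. Whatever the underlying fault, the virus would be expressing without a recombinase that it is supposed to require.

I would proceed in the ordinary way.

1. Keep your planned fixation, and image both genotypes with identical settings.
2. Confirm the control animals' genotypes.
3. Count eYFP cells per injection site to document the extent of the leak.
4. Test a lower dose or a replacement lot in animals lacking Cre and in animals lacking Flpe.

Hold this lot back, and start the main experiment only with a preparation and dose that leave those controls free of reporter.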